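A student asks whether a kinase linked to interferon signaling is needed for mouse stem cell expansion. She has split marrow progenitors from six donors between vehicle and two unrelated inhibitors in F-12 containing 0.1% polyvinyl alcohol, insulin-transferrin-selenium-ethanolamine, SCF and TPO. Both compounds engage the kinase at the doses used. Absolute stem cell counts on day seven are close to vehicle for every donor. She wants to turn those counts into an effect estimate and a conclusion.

Her recipe contains no albumin. Hidden dependence is a concern in media like SFEM, where differentiating cells release cytokines that may replace the blocked signal. Her medium already keeps these low, so the ordinary paired analysis applies. Each vehicle count equals starting number times donor-specific expansion. Treatment multiplies that product by R. Dividing treated by vehicle counts therefore cancels the shared terms and leaves R. For each inhibitor, average log(R) across donors, calculate its confidence interval, and exponentiate. A narrow interval around one supports reporting the kinase's activity as unnecessary for phenotypic expansion in this medium.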